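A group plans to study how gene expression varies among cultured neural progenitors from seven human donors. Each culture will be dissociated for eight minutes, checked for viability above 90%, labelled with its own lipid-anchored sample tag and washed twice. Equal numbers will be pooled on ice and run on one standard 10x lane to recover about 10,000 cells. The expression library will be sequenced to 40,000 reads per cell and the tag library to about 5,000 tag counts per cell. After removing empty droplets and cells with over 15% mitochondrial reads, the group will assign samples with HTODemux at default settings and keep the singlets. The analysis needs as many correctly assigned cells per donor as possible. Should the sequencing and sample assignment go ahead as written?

We can first check whether the preparation threatens assignment. Lipid tags can move between cells, but two washes and pooling on ice limit that. Brief dissociation and high viability argue against heavy debris, and 5,000 tag counts per cell should be ample. A 15% mitochondrial cutoff is unlikely to remove many healthy progenitors.

What about the classifier itself? By default, HTODemux calls a tag positive above the 99th percentile of its fitted background, and any cell positive for two tags becomes a doublet. Each true singlet has six wrong tags that could cross that line. If the backgrounds are well fitted and independent, we would discard 1 − 0.99⁶ ≈ 6% of good singlets. The real loss could differ, but deeper sequencing would not remove a percentile cutoff. Weakly labelled cells could also be lost as negatives, perhaps unevenly across donors.

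Raising the threshold would trade some false doublets for more negatives. However, we have seven different people, so the expression reads already carry an independent label in their genetic variants. At 40,000 reads per cell and roughly 10,000 / 7 ≈ 1,400 cells per donor, we should have enough information to separate them without prior genotyping. Each donor contributes one culture, so donor identity is also sample identity.

We should keep the sequencing as written but change the assignment. We would call donors and mixed-donor doublets from expressed variants, using cellsnp-lite with Vireo, and use the confidently tagged cells to name each genetic cluster. Our one precaution is to confirm that the seven clusters match the seven tags one to one before discarding cells.

We can be fairly confident that this will retain more correctly assigned cells than default HTODemux, plausibly several hundred, though the gain depends on the actual tag background.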